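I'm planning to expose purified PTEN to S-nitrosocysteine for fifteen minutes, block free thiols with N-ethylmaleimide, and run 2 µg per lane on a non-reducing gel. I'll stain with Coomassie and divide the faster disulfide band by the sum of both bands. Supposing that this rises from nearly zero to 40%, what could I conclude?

Oxidation during electrophoresis is the usual objection, but your alkylation step takes care of that.

A ratio across two chemical forms does raise another question, because a detector that needs one local feature can overlook molecules in which it has changed. On immunoblots, S-nitrosocysteine can leave PTEN poorly visible to a monoclonal, probably through epitope masking, and the ratio then reads low.

That requires an antibody, however, and you have none. Coomassie binds at many places along the chain, so concealing one small site won't make the protein disappear. Subtract background, keep both bands within the linear range, and use your ratio as planned. You could conclude that treatment converts about 40% of the PTEN to the faster-migrating disulfide form.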